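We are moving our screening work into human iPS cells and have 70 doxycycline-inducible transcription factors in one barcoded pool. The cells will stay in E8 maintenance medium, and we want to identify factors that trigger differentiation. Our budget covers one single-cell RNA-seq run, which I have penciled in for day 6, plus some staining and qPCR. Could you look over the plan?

Plan provisionally on 24 hours instead. In mouse ES cells in serum plus LIF, powerful factors alter expression within a day, after which their cells proliferate less and die more. Waiting even three days preferentially removes strong hits, and your maintenance medium may do likewise. That timing is not established for human cells, so first induce a few known strong and weak factors separately. Assay markers, cell counts, and death at 12, 24, 48, and 72 hours, then book sequencing for the earliest clear response.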